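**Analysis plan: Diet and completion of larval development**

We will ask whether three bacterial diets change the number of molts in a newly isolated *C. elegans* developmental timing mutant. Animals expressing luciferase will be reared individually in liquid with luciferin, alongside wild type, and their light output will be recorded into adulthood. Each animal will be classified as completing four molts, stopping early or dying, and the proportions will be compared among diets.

Steep rises replacing expected dips will be classified provisionally as suspected defective molts, because dip counts could miss attempts. Such rises accompany failed pharyngeal cuticle shedding in liquid-grown *lin-28; lin-46* mutants, but this is established only at their fourth molt, and vulval bursting also increases light.

We will therefore recover flagged animals after the rise, match them to their traces, and compare heads and vulvas with those of normally dipping platemates by differential interference contrast microscopy. Attached mouth cuticle or a torn pharynx will confirm defective shedding. Each diet's completed and attempted molts will be tabulated separately.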